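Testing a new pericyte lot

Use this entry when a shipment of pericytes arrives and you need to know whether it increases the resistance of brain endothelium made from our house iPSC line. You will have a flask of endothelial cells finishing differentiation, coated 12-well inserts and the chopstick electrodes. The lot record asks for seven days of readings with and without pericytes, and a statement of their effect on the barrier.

1. Seed endothelial cells with 10 µM Y-27632, including cells that were never frozen. Omitting it impairs attachment and can halve control resistance.
2. Seed a matching set without it, because this effect is not established for every line.
3. Change both chambers to drug-free medium at 24 hours, then place half of each set over pericytes. This keeps the pericytes unexposed.
4. Record enhancement only for gains above a high, stable, treated monoculture. Record rescue if untreated cells merely catch up, because pericytes can reverse plating stress without tightening the barrier further.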